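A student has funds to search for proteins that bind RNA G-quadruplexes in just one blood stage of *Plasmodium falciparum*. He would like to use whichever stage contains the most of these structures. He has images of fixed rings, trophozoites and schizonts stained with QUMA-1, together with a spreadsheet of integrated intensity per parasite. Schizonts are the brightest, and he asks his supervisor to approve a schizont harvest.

**1. Does the brightness ranking justify his choice?**

It does not. Although QUMA-1 reports RNA in human cells, much of its signal in fixed *P. falciparum* appears to come from nuclear DNA, and only part is RNase-sensitive. Schizonts hold many genome copies, so they could rank first without having more RNA quadruplexes.

**2. What should he do before spending the money?**

For every stage, he should treat fixed, permeabilised slides with DNase (about 0.12 U/µl), RNases A and T1, or buffer for an hour at 37°C. He then stains with 1 µM QUMA-1, using DAPI to verify DNA loss, and also images an unstained slide. Within each stage, an enzyme's sensitive fraction is roughly (buffer-only − digested)/(buffer-only − unstained). Only RNase-sensitive, DNase-resistant fluorescence should inform his choice, and even that does not establish folding in living parasites.

**3. Could he subtract a standard DNA percentage instead?**

No such figure exists. The overestimate appears substantial, but the evidence is thin and qualitative. Without digestions, his spreadsheet cannot rank the stages by RNA quadruplex abundance.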